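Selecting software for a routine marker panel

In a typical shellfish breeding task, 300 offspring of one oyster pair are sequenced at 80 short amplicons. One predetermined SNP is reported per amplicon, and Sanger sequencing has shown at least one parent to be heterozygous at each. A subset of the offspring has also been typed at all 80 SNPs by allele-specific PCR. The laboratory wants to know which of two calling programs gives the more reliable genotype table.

The scope of a validation should match the scope of the output. When programs scan all sequenced bases for variants, a tendency to overcall heterozygotes can generate many false SNPs at invariant positions, even under strict quality filtering. Accuracy at real markers says little about that burden, and errors must be counted separately for each Mendelian class of site.

This panel reports only positions with a verified heterozygous parent. The invariant bases around them never enter the table, so a direct comparison at the 80 markers is sufficient.

Exclude failed samples and match the allele labels between assays. For each program, calculate the fraction of genotypes that agree with the PCR result, among those called by both methods. Record the call rate alongside it, and recalculate both at several genotype quality thresholds, because scores are not interchangeable between programs. Adopt the program with better agreement at the call rate required. If both disagree with PCR repeatedly at one marker, inspect that assay, since a variant beneath a primer can cause allele dropout.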